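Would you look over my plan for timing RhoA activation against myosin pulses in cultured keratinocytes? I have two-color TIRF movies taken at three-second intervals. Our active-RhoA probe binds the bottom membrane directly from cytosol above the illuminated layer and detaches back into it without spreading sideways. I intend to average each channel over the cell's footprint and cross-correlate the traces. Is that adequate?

Yes, use the footprint means. They fail when a protein relocates within the imaged surface, as myosin phosphatase does in fly follicle cells, because brightening and dimming cancel. That calls for a small region on the myosin patch. Your probe comes from above the illuminated layer, so binding raises the total you measure.

Correct bleaching, normalize each trace to its mean, and find the τ maximizing corr[myosin(t), probe(t + τ)]. A negative value means the RhoA signal comes first. Calculate this per cell, then summarize across independent cultures.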